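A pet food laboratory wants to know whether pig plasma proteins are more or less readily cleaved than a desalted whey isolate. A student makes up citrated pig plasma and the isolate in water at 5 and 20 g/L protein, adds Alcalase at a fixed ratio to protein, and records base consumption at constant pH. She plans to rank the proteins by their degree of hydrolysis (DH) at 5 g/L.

**Why might her ranking mislead?**

The plasma still contains salts and anticoagulant, and dilution leaves their ratio to enzyme intact. In bovine plasma, dialysable material can cost about a third of measured DH even at 5 g/L. She could mistake similar suppression for resistant protein.

**What should she do first?**

She should reserve some plasma and dialyse the remainder cold (14 kDa cutoff) until successive distilled water baths stay around 1 µS/cm. After reassaying protein and recalculating dilutions and enzyme, she should digest both versions at both loadings. DH (%) equals 100 × mL of base × normality / (grams of protein × α × h), where α is the amino group dissociation at her pH and temperature, and h is that protein's peptide bond content in meq/g. The isolate probably needs no dialysis.

**What can she then conclude?**

The dialysed value is the fairer one for ranking proteins, while the untreated value describes the raw ingredient. Pig plasma may differ from bovine, so only her paired runs, checked by assaying free amino groups, can establish a gap.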